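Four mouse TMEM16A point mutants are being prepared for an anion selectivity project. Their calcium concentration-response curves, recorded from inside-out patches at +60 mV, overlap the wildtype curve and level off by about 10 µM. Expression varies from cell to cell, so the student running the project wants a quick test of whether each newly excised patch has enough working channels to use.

The standard test is a pulse of high calcium, whose flaw is that channels with a damaged binding site can stay closed and seem absent. To see when this matters, write the current as I = N × i × Pmax/[1 + (EC50/c)^h]. Here N is the number of working channels, i is the unitary current, Pmax is the maximal open probability, c is the activator concentration, and h is the Hill coefficient.

When a mutation pushes the EC50 far above c, the denominator becomes large and the current vanishes whatever N is. One then needs the activator whose EC50 has moved least, which for TMEM16A binding-site mutants is cadmium, despite its low wildtype potency.

These four mutants, however, have wildtype calcium curves, with an EC50 near 1 µM. At c = 100 µM and h of at least 1, the denominator is no more than about 1.01, so I ≈ N × i × Pmax. The standard test is therefore sound. Apply 100 µM calcium briefly after excision, subtract the calcium-free current, and keep patches with a clear, reversible response.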